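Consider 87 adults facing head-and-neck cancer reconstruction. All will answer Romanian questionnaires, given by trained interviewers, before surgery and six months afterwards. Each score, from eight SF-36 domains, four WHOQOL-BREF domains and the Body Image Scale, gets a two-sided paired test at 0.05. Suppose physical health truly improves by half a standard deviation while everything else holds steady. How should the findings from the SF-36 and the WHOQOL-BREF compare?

We should expect the instruments to agree, with improvement in the SF-36 physical domains and the WHOQOL-BREF physical domain, and little change elsewhere. With 87 pairs and moderately correlated repeat scores, half a standard deviation is roughly 4.7 standard errors, giving about 99% power. Could running 13 tests manufacture that pattern? Among the seven or so unchanged domains of these two instruments, we have up to roughly a 30% chance of at least one stray significant result. However, it would usually be isolated and marginal, whereas the physical gains should generally survive even a Bonferroni threshold of about 0.004. We would therefore see the same physical recovery on both questionnaires.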